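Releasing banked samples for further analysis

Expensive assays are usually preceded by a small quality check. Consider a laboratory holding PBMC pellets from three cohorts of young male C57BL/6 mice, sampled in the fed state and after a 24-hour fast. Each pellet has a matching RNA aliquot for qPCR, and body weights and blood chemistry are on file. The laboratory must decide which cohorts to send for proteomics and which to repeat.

Most workers would first require induction of Cpt1a, Slc25a20 and Plin2, the PPARα targets that mark fasting in human PBMCs. That rule could discard every good cohort. In mice fasted for 24 hours, the first two do not clearly rise and the third decreases. Base the decision on repression of the insulin-responsive SREBP-1 pathway instead.

1. Confirm the fast from the records. Expect reduced glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss.
2. Assay Srebf1, Insig1 and Scd1, subtracting the mean reference Ct from each to obtain ΔCt.
3. Compute the fold change as 2^(−ΔΔCt), where ΔΔCt is fasted minus fed ΔCt.
4. Release a cohort when its physiology agrees and all three genes fall across the group, even if Cpt1a is flat or Plin2 is reduced.

If the panel is unchanged despite a verified fast, investigate baseline feeding, detection limits and cell composition. Support for these markers is narrow and experience elsewhere is mixed, so test the rule locally on known fed and fasted samples before rejecting anything.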